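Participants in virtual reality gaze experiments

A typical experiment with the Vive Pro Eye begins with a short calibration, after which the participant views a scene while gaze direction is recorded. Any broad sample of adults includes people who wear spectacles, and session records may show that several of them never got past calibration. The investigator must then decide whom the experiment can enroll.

Although the prescription is the natural suspect, examine the fit first. Spectacle frames tend to fold the rubber flaps at the bottom of the headset onto its lenses, hiding the tracker's infrared illuminators. The wearer may still see perfectly. Turn the flaps down while easing the headset on, and make sure they stay there. Warm the device in advance as well, so that it fogs less. Most spectacle wearers can then calibrate, though with larger errors and more scatter than other participants. How many failures these measures prevent is unknown, so record your own.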